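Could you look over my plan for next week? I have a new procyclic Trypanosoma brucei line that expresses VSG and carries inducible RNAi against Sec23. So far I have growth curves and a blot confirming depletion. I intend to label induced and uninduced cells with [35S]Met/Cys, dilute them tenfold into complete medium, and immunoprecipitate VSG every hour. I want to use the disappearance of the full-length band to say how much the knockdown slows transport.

The band in each lane will reflect how much labeled VSG has been made, minus how much has been lost, mainly by cleavage at the surface. It reports transport only once labeling has ended. In some VSG-expressing procyclic RNAi lines, incorporation carries on for up to 30 minutes after dilution. That hides early loss and leaves your zero reference too low, so transport looks slow. Hourly samples could miss the rise entirely.

Plan on starting the chase with cycloheximide unless a pilot shows you can do without it. The evidence comes from only a few related lines, so test yours.

1. Chase induced and uninduced cells with and without the drug, sampling at 0, 5, 10, 20 and 30 minutes. Try 10–100 µg/mL final to find the lowest dose that stops incorporation.
2. Have the drug already in the prewarmed complete medium. Pulse for about 15 minutes at 10⁸ cells/mL, add nine volumes of that medium, mix, and chill the zero sample immediately.
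3. Immunoprecipitate cells and medium, and add the full-length and released signals. A sustained rise means labeling is continuing. A fall suggests degradation or poor recovery.
4. If the drug-free total rises, use cycloheximide identically in both cultures. If it stays flat in both, omit it.
5. Run three biological replicates with chases of about four hours. Fit the remaining full-length fraction to F(t) = exp(−kt), and report ln(2)/k with a confidence interval.
6. Compare the later decay rates with and without the drug, since blocking translation could itself affect trafficking.

You should see the full-length band decline without an initial rise while the fragment accumulates. Your half-time will cover ER exit, surface delivery and cleavage together. If Sec23 depletion pushes it beyond four hours, describe it as an imprecise extrapolation.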